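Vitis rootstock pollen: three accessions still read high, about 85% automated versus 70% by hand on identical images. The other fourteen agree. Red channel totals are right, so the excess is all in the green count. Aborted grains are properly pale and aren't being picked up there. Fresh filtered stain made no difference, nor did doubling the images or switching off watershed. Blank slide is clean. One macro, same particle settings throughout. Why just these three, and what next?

My best bet is small, fuchsin-stained blobs on the viable grains, probably cytoplasm expelled during staining. They are common in certain grapevine genotypes and show in green but not red, so with one low size cutoff they count as viable without raising the total. About one per five viable grains would turn 70% into 85%. They come from the pollen, which explains the clean blank and why fresh stain and more images didn't help. Stained anther fragments can do the same.

The other candidate is viable grains being counted twice. If their cytoplasm stains unevenly, thresholding alone can break one grain into pieces, even with watershed off.

1. Overlay the green particle outlines on a few original images from each problem accession and one good one. You're looking for about 15 extras per 100 grains, so they should be obvious. Small balloon-like objects beside viable grains are blobs, irregular ones elsewhere are debris, and two outlines within one grain mean fragmentation.
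2. For blobs or debris, measure the extras and real viable grains, then raise the green minimum area to just below the smallest viable grains of your smallest-grained accession. Keep the red minimum low, so that small aborted grains stay in the total. Leave circularity generous, about 0.4 to 1, since blobs can be round too. Check that only the extras disappear.
3. For fragmentation, apply a Gaussian blur of 1 to 2 pixels before thresholding, then Close and Fill Holes. If you use an automatic threshold, check that it isn't cutting through the paler viable grains.
4. If those don't separate things cleanly, try using the red channel outlines as your grain list and classifying each by its mean green intensity. This should exclude objects outside grains and count each grain once.

Check the revised macro against hand counts for each accession, on images you didn't tune it with, then rerun all seventeen with the same settings. For future slides, shake the pollen out gently and remove the anthers before adding the coverslip. If time is short, use your hand counts for these three and report that you did.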